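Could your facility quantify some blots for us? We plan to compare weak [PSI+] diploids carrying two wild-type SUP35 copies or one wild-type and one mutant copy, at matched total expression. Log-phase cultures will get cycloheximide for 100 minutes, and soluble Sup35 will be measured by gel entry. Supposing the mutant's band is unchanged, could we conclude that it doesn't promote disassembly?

Unequal Sup35 dosage would be the usual objection, but your matched expression answers it.

Our concern is that you would judge delivery into a pool by what remains there. When material also leaves, substantial delivery can go unseen. In microglia, cytochrome c released from mitochondria probably escapes onward in shed vesicles, so cytosolic levels can rank cell lines backwards for damage.

Your pool is soluble Sup35, and its exit is capture by aggregate ends, which continues without translation. In a weak variant, this makes the pool shrink during a chase. An unchanged band could therefore conceal enough release to cancel the whole decline, and you would be discarding an active mutant.

So no, you couldn't conclude that. Please sample at least five cultures per strain, then split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104. We will calculate soluble after divided by soluble before, and test the mutant's ratio against the wild type's instead of against 1. You can infer enhanced resolubilization if it is significantly higher, and if guanidine significantly lowers it, bringing the decline back.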